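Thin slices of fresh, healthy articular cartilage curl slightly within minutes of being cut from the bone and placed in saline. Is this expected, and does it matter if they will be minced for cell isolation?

Yes, this is expected. Proteoglycans swell against the collagen network, and cutting releases that built-in stress. The deeper tissue swells more than the collagen-rich superficial zone, so slices usually curl toward the articular surface. It doesn't indicate damage and won't affect cell yield or viability.

Go ahead and mince them into 1 to 2 mm pieces, keeping them wet, since drying does kill chondrocytes. If collection will take more than about an hour, hold them in DMEM with antibiotics instead of saline. Curled slices are easiest to chop with a fresh scalpel in just enough medium to cover them.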